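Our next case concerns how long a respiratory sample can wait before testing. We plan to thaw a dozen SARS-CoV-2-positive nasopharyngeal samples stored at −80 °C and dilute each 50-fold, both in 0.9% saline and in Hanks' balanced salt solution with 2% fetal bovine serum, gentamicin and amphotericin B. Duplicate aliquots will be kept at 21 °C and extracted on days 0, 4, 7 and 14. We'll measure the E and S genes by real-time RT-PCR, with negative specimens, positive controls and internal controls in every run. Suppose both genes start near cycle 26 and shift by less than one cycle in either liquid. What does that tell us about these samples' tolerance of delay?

A shift of less than one cycle corresponds to less than about a twofold loss of amplifiable target, which is close to ordinary extraction and run variation. Cycle 26 is comfortably within the working range of these assays, so real decay would show: a tenfold loss would add about 3.3 cycles. Agreement between E and S, with steady controls and clean negatives, makes contamination or run drift an unlikely explanation.

The main thing I would weigh is the preparation. Diluting 50-fold also dilutes mucus, nucleases and microbes, and freezing may already have exposed the most fragile RNA to degradation before day 0. Your aliquots could therefore be somewhat more stable than fresh swabs. To matter for detection at this viral load, however, the extra loss would have to be roughly several hundredfold or more. That is unlikely, since much of the RNA is protected within particles and the assay needs only short stretches to survive. Dilution limits how precisely you can transfer the one-cycle figure to fresh specimens, but it does not undermine your measurement.

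The other consideration is samples near the detection limit. Losing up to half the target is immaterial at cycle 26, but could turn an already intermittent positive in the upper thirties into a negative. That affects only a narrow band of specimens and does not change the finding for these ones.

I would take the result at face value. As prepared, these samples tolerate at least 14 days at 21 °C in either saline or the supplemented Hanks' solution, with no diagnostically meaningful loss of E or S signal. That supports delayed RT-PCR testing and saline as a workable transport liquid. The conclusion concerns RNA detection at this temperature, and it does not establish that the virus remains infectious.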